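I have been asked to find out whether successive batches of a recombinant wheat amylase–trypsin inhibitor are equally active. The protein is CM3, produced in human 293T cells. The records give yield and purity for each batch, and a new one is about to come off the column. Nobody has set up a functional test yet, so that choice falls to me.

The standard move would be an amylase or trypsin inhibition assay, but either could score every batch as dead, including the newest. Recombinant CM3 can lack both activities, as can 0.19 and CM1 made in Pichia. Missing partner subunits, tags, glycosylation or folding might explain this, and I cannot count on insect amylase to fix it.

I should follow the evidence for my subunit and host, which points to α-glucosidase. I will preincubate the yeast enzyme with serial dilutions of each batch at pH 6.8 and 37 °C, add p-nitrophenyl-α-D-glucopyranoside at or below its Km, and record slopes at 405 nm. Using blank-corrected slopes, I will calculate I = 1 − (rate with CM3 / rate with matched buffer). Percent relative potency is then 100 × IC50(new batch) / IC50(test batch), where IC50 is the concentration that halves the rate.

Because this activity is only lightly documented, I must first see the new batch inhibit dose-dependently, with acarbose positive and a mock purification negative. A flat curve would send me to another α-glucosidase source before I blamed the protein.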